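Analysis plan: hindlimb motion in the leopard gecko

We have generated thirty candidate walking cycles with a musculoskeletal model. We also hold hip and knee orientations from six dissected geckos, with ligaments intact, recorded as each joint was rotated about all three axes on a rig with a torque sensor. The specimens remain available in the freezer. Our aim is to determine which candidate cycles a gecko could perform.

A few ligament-only joints do not set an upper bound on what living animals do. They show how far those individuals were pushed under one mounting arrangement. In small, cartilaginous joints, ordinary walking may go about 20° past the pooled range, and individuals may differ by twice that. Support for these magnitudes is sparse and comes from salamanders, so we will estimate variation in our own material and apply no fixed tolerance.

**Description.** With axes matched to the model, we will tabulate every specimen's limits and the other two angles at each limit. Endpoints will be reported alongside excursions, so that shifts are visible.

**Boundary quality.** Wherever a cycle leaves the sampled region, we will review point density and stopping torque. Sound specimens will be retested at greater torque, excluding trials in which tissue slackens or tears.

**Excess.** For each disputed rotation matrix A, we will minimise arccos((trace(AᵀB) − 1)/2) over all cadaver matrices B.

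**Variation.** We will calculate the same distance for each gecko against the remaining five. By chance alone, a new animal exceeds the maximum of n others with probability 1/(n + 1), here one in seven. This analysis is blind to undersampling common to all six.

**Decision.** No cycle will be eliminated solely for an excess comparable to that variation. We will state the excess in degrees and classify the cycle as not excluded, with confirmation requiring live data. Elimination will require bone interpenetration, disarticulation or a departure far beyond credible individual differences.

**Validation.** If biplanar radiography can be arranged, agreement with living bone poses over complete strides will be our principal criterion. Cycles will earn no credit for lying centrally in the cadaver range, because walking may occupy a small, off-centre part of it and combine rotations differently.

**Sensitivity.** All simulation results will be given under both the measured limits and limits widened to reflect specimen variation.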